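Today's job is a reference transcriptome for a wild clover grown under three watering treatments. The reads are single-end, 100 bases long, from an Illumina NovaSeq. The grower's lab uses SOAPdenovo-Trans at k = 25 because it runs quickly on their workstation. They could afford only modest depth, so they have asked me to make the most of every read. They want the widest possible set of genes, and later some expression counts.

Making the most of these reads may mean discarding many of them. With SOAPdenovo-Trans at k = 25, keeping nearly everything can leave me with only about half the BUSCO genes that strict trimming would give. I have no reason to think single-end reads escape this, although the evidence rests on paired reads and I must check its size here.

1. I will agree on the assembler before cleaning anything. If we can run Trinity or Trans-ABySS, I prefer them, and a gentle trim would then give a small gain in completeness.

2. I will put the raw files through Rcorrector and retain the originals. Some clovers are polyploid, and variant analysis would need differences that correction can remove.

3. For SOAPdenovo-Trans, I will run Trimmomatic in single-end mode, clipping adapters before SLIDINGWINDOW:4:15 and MINLEN:30. Even a loss approaching a quarter will not persuade me to soften this.

4. I will assemble those filtered reads at k = 21 and with multiple k-mers too, alongside a Trinity run on a borrowed server. Their program may prove as complete or better, though combining k-mers can reduce accuracy and contiguity.

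5. I will gain depth by including every treatment. I will compare pooling the reads with merging and clustering separate assemblies, using complete and duplicated BUSCO counts.

6. I will repeat the chosen assembly with the other trimming regime and compare BUSCO recovery, open reading frame content and mapping rate. Three poor scores, especially with high GC content, would send me back to adapters and trimming before I blamed their budget.

The later counting is a separate matter. There I will use lightly trimmed reads, because somewhat more of them will map.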